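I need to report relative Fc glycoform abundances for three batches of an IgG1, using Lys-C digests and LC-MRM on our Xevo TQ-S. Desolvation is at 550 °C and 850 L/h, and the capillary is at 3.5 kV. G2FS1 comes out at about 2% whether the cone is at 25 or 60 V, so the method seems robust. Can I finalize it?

Not yet. Spraying and drying can turn G2FS1 into G2F regardless of cone voltage, so a steady 2% may still be low. Separate native G2F, then use the areas at G2FS1's retention time to calculate F = G2F/(G2F + G2FS1). Test high and low desolvation temperature, gas flow and capillary voltage in all combinations, adding replicate midpoints near 400 °C, 400 L/h and 3 kV. Adopt settings that minimize F with sufficient parent signal. No general size is established for this bias, so measure F at your current settings too.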